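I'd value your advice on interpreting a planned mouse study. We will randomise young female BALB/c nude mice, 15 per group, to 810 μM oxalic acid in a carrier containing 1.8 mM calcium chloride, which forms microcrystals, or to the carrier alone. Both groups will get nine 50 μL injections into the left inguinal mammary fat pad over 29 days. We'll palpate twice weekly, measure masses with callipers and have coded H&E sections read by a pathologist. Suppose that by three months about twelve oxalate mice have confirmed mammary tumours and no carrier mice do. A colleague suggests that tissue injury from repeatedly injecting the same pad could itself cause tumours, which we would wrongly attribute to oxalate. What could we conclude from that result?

Your colleague's mechanism is reasonable in principle, since repeated wounding can promote tumour growth. However, your controls receive the same nine punctures, volume and calcium in the same pad. For that injury to explain tumours in 80% of the oxalate mice, it would have to produce plenty in the controls too. Twelve of fifteen against none is far beyond chance (Fisher's p is roughly 0.00001). Injury might assist oxalate, but the difference would still depend on adding oxalate.

The crystals could also provoke inflammatory lumps that feel like tumours. That would matter if you relied on callipers, but coded histology should distinguish granulomas from neoplasms. Crystal-driven inflammation could still be how the tumours arise, which would be a mechanism of the treatment's effect.

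You could conclude that repeated local injection of this calcium oxalate microcrystal preparation causes mammary tumours in female BALB/c nude mice under this regimen, and that injection injury alone does not explain them. The result would not separate dissolved oxalate from crystals or a general particle response, nor establish a risk from dietary oxalate or in humans. An unrelated particle control would be the useful follow-up for chemical specificity.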